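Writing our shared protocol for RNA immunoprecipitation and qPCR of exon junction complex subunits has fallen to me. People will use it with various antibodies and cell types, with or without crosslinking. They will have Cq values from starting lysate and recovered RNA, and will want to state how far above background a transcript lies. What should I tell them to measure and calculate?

Most people would reach for an intronless mRNA as the zero point, since splicing deposits the complex. But in human cells, eIF4A3 and Casc3 crosslink above control to both the histone and non-histone intronless classes, albeit less than to spliced RNA. Dividing by a reference enriched k-fold makes every answer about k times too small, and weak binders can vanish. Experience varies among laboratories, and a given reference may introduce almost no error. For other subunits or species, I'll tell users to anticipate the effect and test for it.

These are the steps I need to write down.

1. Set up a specific IP and a matched irrelevant-antibody IP from each of three biological replicates. One workable recipe is 4 μg of antibody and 300 μL of lysate per IP, with 30 μL saved as input.

2. Measure two or three intronless candidates and a spliced target in the input and both IPs.

3. With amplification near 100% efficiency, calculate percent input = 100 × f × 2^(Cq_input − Cq_IP). The factor f is input volume over IP lysate volume, or 0.1 for this recipe.

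4. Report both recoveries and their ratio, specific over control. Replace any control below the quantification limit with that limit, and give the enrichment as "at least" the result.

5. Also divide the target's specific recovery by each candidate's, to see how much the choice of baseline matters.

6. If a candidate exceeds its control, knock down the subunit and look for a fall in recovery. Cross-reactivity of the specific antibody is invisible to the control IP.

7. When a reference is enriched, begin by trying the target's own control recovery as background, and present the intronless RNAs as a comparison group.

The extra IP is cheap, so I'll make it standard and allow an intronless baseline only where it matches control under the user's own conditions.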